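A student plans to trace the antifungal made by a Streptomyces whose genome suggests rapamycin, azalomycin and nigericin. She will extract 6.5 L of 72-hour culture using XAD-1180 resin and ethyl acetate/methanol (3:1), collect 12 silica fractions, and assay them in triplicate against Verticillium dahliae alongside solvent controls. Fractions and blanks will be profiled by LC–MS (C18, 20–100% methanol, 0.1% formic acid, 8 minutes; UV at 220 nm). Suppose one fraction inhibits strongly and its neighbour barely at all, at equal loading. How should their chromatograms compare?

The two UV chromatograms may look almost identical despite the difference in activity. The informative difference should be in the mass data, as an ion enriched in the active fraction, and it need not be a prominent peak.

Neighbouring silica fractions usually share many components, and absorbance at 220 nm reflects chromophores and abundance, with no necessary relation to potency. Nigericin is a polyether without conjugation, so it is nearly invisible at this wavelength even when plentiful. Rapamycin and azalomycin do absorb, most strongly near 278 and 240 nm respectively, but rapamycin can inhibit susceptible fungi at such low concentrations that an effective amount could be buried beneath inactive material. A conspicuous UV peak could therefore be the antifungal or merely something that travels with it.

She should compare extracted-ion chromatograms in positive mode, looking near m/z 747.5 for sodiated nigericin, 936.5 for sodiated rapamycin, and 1068.7, 1082.7 and 1096.7 for the main protonated azalomycin F congeners. Nigericin and rapamycin are lipophilic and will elute late, so the run should include a hold at 100% methanol.

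The best candidate is an ion that is absent from the blanks and rises and falls with inhibition across all 12 fractions. She can confirm its identity by retention time and fragmentation against a standard, then test whether the purified compound accounts for the activity at the concentration present in the fraction.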